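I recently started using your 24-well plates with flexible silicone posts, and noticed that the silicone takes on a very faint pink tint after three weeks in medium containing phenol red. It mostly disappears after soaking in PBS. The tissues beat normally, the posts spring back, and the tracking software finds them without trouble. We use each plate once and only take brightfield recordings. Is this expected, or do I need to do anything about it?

Yes, this is expected, and you don't need to do anything about it. Silicone takes up small amounts of some molecules from culture medium, and a faint tint that mostly washes out in PBS fits with a little retained phenol red.

It shouldn't affect your brightfield measurements, particularly as the posts spring back and the software tracks them well. Since you use each plate once, there is no carryover to consider either. You can keep your current medium and skip the PBS soak.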